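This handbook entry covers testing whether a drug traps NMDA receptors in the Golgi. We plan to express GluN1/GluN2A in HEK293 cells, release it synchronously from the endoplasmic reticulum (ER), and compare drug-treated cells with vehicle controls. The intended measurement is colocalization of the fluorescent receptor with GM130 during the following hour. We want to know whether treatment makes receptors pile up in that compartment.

Colocalization can mislead when it stands in for ER export, because normal GluN1/GluN2A can reach the HEK293 surface in about an hour without detectable Golgi accumulation. Here, accumulation is itself the question. Colocalization measures it directly, whichever route untreated receptors take, so follow the usual procedure.

1. Cotransfect GluN1-1a bearing ARIAD and mNeonGreen with untagged GluN2A at 1:2, and allow about 24 hours. ARIAD holds the receptors in the ER, giving them a common starting time.
2. Prepare GluN1/GluN3A coverslips as well. This receptor gathers in the Golgi by about 30 minutes and shows that the assay can detect a buildup.
3. Apply drug or matched vehicle, then add 1 µM release ligand. Leave some wells of each without ligand to reveal changes that do not depend on release.
4. Fix at 0, 15, 30 and 60 minutes, including vehicle wells at every time. Labs get differing results for normal GluN1/GluN2A, so check your own baseline instead of assuming that it is flat.
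5. Permeabilize, stain for GM130, and image with constant settings so that conditions are comparable. Draw the mask from the GM130 channel alone, which keeps receptor brightness from influencing its outline.
6. Divide each cell's background-subtracted mean receptor intensity inside the mask by that in the rest of the cell. The ratio adjusts for differences in expression.
7. Sample at least 50 cells per condition across independent transfections, so that one unusual dish cannot decide the answer.
8. Inspect the GluN3A control before interpreting the drug. If it stays flat, troubleshoot release and staining, because a negative result would be uninformative.

Compare drug and vehicle at matching times, and report a reproducible increase in the ratio as drug-induced accumulation in the GM130-marked Golgi.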